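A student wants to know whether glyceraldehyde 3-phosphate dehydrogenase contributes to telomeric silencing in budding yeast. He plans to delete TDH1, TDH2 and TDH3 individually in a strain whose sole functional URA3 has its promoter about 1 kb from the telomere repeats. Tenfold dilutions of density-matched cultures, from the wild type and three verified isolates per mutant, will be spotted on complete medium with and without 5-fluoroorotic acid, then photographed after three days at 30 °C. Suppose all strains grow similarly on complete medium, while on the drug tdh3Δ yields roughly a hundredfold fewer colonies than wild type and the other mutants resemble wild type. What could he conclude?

Ura3 converts 5-fluoroorotic acid into toxic fluorinated nucleotides, so colonies on the drug arise mainly from cells that keep URA3 repressed. A promoter about 1 kb from the repeats is within reach of telomeric silencing. Density matching and similar growth on complete medium exclude unequal loading or general sickness as sources of a hundredfold difference.

The drug does more than report expression, however. It perturbs nucleotide metabolism, and its products compete with those made from uracil in the medium, so a metabolic mutant could die more readily at the same low Ura3 level. Because survival has a threshold, the size of the effect does not exclude this. Still, the deletion would have to shift drug handling enough to kill about 99 percent of otherwise resistant cells while leaving growth intact. Tdh3 has no direct role in pyrimidine metabolism, uracil is supplied equally, and the remaining isoenzymes evidently sustain glycolysis. There is also a more direct route to the phenotype, since Tdh3 binds and uses NAD+, on which the silencing enzyme Sir2 depends. Altered drug sensitivity is therefore possible but less likely.

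The student could reasonably take the result as evidence that TDH3 contributes to silencing at this telomere, whereas TDH1 and TDH2 are individually dispensable. This fits Tdh3 being the most abundant isoenzyme, and does not establish a unique function, a requirement for catalysis or direct action on chromatin. Increased URA3 transcript in tdh3Δ cells grown without the drug would confirm the reading independently of drug toxicity.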